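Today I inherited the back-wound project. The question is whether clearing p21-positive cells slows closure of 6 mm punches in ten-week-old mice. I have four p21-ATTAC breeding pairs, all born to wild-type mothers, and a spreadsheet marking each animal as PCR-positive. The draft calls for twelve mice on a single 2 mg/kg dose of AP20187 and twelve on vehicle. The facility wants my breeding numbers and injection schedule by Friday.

With wild-type mothers, these breeders must be heterozygous. If I enroll every positive pup, about two thirds will have one copy, which probably supplies too little caspase at this dose. Overlapping curves would tell me very little.

I therefore need homozygotes in both arms, which means 24 ÷ 0.25 = 96 pups, plus more for histology. I'll identify them by genomic qPCR against a reference gene, looking for a 2^(−ΔΔCt) near two with a parent as calibrator. Wild-type littermates can be my drug-only controls.

I'll inject just before punching. Stored mRNA lets the wound edge make p21 in roughly 90 minutes, and waiting until day 3 could miss the cells' contribution. My primary outcome will be daily area divided by day 0 area over days 1–3.

At 24 hours I'll stain for p21 protein, scoring dermis apart from epidermis so that spared keratinocytes can't mask depletion. Support for the copy-number explanation is limited and labs disagree, so I need those counts before I interpret any curve.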